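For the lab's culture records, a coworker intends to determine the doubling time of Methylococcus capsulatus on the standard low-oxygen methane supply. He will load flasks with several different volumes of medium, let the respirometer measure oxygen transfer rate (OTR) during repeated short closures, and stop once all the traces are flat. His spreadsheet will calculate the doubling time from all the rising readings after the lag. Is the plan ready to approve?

Restrict the fit to the first straight section of ln(OTR) against time, then divide ln(2) by its slope. In these cultures OTR keeps rising, ever more slowly, for hours after exponential growth ends, so using every rising reading overstates the doubling time. His different volumes are worth keeping. They confirm an oxygen transfer limit if the fuller flasks flatten lower, close to their estimated oxygen ceilings, and methane transfer has ample reserve. Approve the plan once the spreadsheet excludes the rounded approach to the plateau.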